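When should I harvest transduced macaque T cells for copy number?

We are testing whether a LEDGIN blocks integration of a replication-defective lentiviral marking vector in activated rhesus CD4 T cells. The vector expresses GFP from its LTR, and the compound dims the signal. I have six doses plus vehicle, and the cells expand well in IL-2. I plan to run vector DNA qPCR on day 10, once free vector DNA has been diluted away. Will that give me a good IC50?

Best answer: Harvest around day 3 instead. Dividing T cells that express the vector appear to be outgrown, while silent proviruses persist. Your vehicle wells could therefore lose copies faster than treated wells, flattening or inverting the curve. Use nested Alu-LTR qPCR, validated for rhesus and normalized to a single-copy gene, to exclude unintegrated DNA. Fit treated/vehicle ratios from that harvest. Repeat around day 7 and divide late by early copies at each dose. Retention that rises with dose signals selection. The evidence comes from few human donors, so this check matters in macaques.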